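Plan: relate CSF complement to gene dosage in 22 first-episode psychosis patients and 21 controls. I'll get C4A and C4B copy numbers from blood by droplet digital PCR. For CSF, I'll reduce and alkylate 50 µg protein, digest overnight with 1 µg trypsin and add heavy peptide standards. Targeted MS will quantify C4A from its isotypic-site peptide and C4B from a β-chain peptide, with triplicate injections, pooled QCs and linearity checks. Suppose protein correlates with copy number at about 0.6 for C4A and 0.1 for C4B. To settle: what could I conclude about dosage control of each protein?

Targeted MS responds to every protein that releases the chosen peptide. The residues defining C4A and C4B, PCPVLD and LSPVIH respectively, lie in the α chain. The β chain is shared, so its peptide measures total C4, and would give a strong signal even in someone with no C4B gene. Heavy standards, pooled QCs and linearity checks would not expose this.

The interference is large, since C4A plausibly supplies roughly half the signal. C4A and C4B copy numbers also tend to vary inversely, so people with more C4B genes often make less C4A. Total C4 could therefore correlate with C4B copies at only 0.1 even if C4B protein followed dosage closely.

The C4A result would support a dosage contribution, explaining about 36% of variance, with a rough 95% interval for the correlation of 0.35 to 0.75, provided it holds after adjusting for diagnosis. Nothing could be concluded about C4B dosage control, or about a difference between isotypes. Quantify C4B using its own LSPVIH-containing tryptic peptide and a matching heavy standard, confirming absent signal in a C4B-null sample. Keep the β-chain peptide as total C4, to compare with summed copy number.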